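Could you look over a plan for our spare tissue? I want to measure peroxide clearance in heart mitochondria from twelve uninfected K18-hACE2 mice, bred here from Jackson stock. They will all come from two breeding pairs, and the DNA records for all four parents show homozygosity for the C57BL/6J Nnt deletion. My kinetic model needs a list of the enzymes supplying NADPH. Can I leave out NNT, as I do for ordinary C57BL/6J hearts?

Yes, you can. Leaving it out would be unsafe if you had only the strain name to go on, because Jackson-derived K18-hACE2 mice can carry intact Nnt, sometimes throughout a cohort. Purchased animals or pups of untyped breeders would need a PCR that distinguishes the intact and deleted alleles.

Your four parents, however, are verified deletion homozygotes, so none has an intact copy to pass on. That settles the genotype of all twelve offspring without further testing. Cite the parental records in your methods, and build the model without NNT.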